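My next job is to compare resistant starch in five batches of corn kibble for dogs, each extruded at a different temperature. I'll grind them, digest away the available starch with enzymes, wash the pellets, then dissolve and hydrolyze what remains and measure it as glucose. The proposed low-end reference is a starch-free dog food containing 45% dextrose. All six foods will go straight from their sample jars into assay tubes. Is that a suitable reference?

That recipe would worry me in a feeding trial. It gives Beagles diarrhea, so comparing their feces with those of corn-fed dogs risks passing off a difference in health as a benefit of resistant starch. With reports varying among labs, I would check tolerance and the starch response in our own animals.

Here, though, nothing eats it. I am measuring a property of the food in a tube, and all I need from a low-end reference is a similar material with almost no resistant starch. This food qualifies, and there is no call for a feeding pilot or a new formula.

The ordinary assay precautions apply. Since the readout is glucose, the washes must remove the free dextrose, and a near-zero result will help confirm that they have. I'll run replicates with reagent blanks, glucose standards and a reference of known resistant starch content, and report on a dry matter basis.

I'll use the dextrose food as the low-end reference in every run.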